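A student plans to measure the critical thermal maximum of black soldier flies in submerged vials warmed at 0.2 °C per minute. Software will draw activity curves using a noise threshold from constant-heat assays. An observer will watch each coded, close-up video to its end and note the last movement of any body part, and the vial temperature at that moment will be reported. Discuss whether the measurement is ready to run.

Model answer: A noise setting is being transferred between assay types, which matters whenever it decides the final event in a record. One false signal can then postpone the endpoint. On water-bath ramps, automated last movement can thus exaggerate the thermal maximum even if static knockdown is scored early, probably through artifacts after coma.

This requires the software to choose the endpoint. Here it only draws curves, while every reported value comes from a person who sees the whole recording and can distinguish a leg from a bubble. The threshold never enters the result, so the student should proceed as planned.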